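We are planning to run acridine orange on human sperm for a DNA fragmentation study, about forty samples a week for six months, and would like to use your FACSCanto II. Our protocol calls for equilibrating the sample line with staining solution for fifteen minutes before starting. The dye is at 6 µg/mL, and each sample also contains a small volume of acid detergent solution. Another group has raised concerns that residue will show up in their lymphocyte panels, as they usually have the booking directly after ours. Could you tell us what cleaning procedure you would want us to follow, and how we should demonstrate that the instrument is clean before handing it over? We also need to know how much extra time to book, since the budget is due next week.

Please budget an extra 45 minutes per session: 15 for equilibration and 30 for cleaning and verification. Acridine orange sticks to tubing and can leach out and stain later samples, so the concern is reasonable, but bleach followed by thorough rinsing normally deals with it. The small amount of diluted acid detergent should not be a problem.

Immediately after your last sample, wipe the probe and run FACSClean or freshly diluted 10% household bleach for ten minutes on high, followed by deionized water for ten minutes from a fresh tube. Always precede the bleach with a two-minute water rinse so that it doesn't meet acidic sample. Keep your cleaning tubes separate from the shared ones.

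To demonstrate cleanliness, use unstained cells, ideally spare fixed lymphocytes from the other group, because water or beads can miss dye that cells would take up. Record one aliquot before introducing acridine orange and a fresh one after cleaning, for two minutes each at their settings and flow rate. Compare FITC, PE and PerCP-Cy5.5 signals, including against time. Agree on a pass criterion beforehand. Medians within about 10% of baseline, with no new positive tail or upward drift, would be a sensible start. Save both files and log the result. If it fails, repeat the cleaning, then contact facility staff for a flow cell clean if it fails again.

For the budget, two sessions of twenty samples weekly adds 1.5 hours a week, or 39 hours over 26 weeks. I would request 50 hours to cover repeat cleaning and an initial trial with the other group. Acquisition is additional, at roughly seven to eight hours weekly for duplicates and reference samples. If possible, book the last slot of the day or swap places with them, so that a repeat clean never delays their work.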